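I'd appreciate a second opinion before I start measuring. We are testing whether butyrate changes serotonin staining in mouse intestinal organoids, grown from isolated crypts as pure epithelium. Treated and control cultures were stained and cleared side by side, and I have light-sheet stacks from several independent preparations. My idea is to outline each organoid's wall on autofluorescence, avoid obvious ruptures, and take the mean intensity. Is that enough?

Cleared intestine can lose its outer muscle and myenteric plexus while still appearing undamaged, and bright nerve bundles from the mesentery can cling to its surface. That is why nerve staining in dissected gut should be measured only after inspecting a 3D reconstruction, confirming both plexuses, and removing incoming bundles.

Your organoids are pure epithelium. They have no muscle coat or plexus to lose and no incoming nerves, so your usual outline is appropriate.

Have someone code the stacks, and choose organoids by a consistent rule. Outline the whole epithelial wall on autofluorescence, leaving out the lumen and surrounding matrix, and skip ruptured organoids. Apply each outline to the original serotonin channel and divide summed intensity by wall volume, using stacks acquired with the same settings. Average the organoids within each condition and preparation, then compare butyrate with control using preparations as your replicates.

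Report the result as serotonin staining per epithelial volume. If you also want to claim a change in the number of serotonin-producing cells, count them.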